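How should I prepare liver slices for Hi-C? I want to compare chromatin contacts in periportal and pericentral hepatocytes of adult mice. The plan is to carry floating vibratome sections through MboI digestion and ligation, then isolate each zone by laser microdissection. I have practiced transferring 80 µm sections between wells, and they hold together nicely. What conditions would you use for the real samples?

The usual instinct is to cut thick and permeabilize gently so that sections survive, but MboI digests liver poorly above about 10 µm, even with both faces exposed. Uncut chromatin offers no ends to ligate. Cut at 8–10 µm and let fixation supply the strength.

Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, quench with glycine, and section in ice-cold PBS. Lyse for 20 min on ice with 0.2% Tween-20. Give 1.2% SDS for 1 h at 65°C, which these thin sections withstand, then 1% Triton X-100 for 15 min at 37°C. Digest overnight and fill in with biotin for 2 h, both at 37°C. Ligate for 8 h at 25°C before dissecting your zones.

The cutoff rests on limited evidence, so first digest a few thicknesses with MboI and look for a shorter DNA smear on a gel. Don't substitute micrococcal nuclease, which cuts well in sections too thick for MboI.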